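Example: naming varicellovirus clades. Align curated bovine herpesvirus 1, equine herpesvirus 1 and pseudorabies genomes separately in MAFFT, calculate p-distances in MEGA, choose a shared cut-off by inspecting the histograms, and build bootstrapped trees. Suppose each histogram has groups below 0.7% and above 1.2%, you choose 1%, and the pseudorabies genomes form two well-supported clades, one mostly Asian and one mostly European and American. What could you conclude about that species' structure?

A p-distance is just the fraction of compared sites that differ, so the first question is whether your line through those values creates the groups. Choosing by eye would matter if many pairs lay near 1%, or if the three viruses had gaps in different places. Here all three are empty between 0.7% and 1.2%, so any cut-off in that interval classifies every pair identically. A formal optimization would have nothing to improve.

Sequencing and alignment errors also count as differences, particularly in GC-rich, repetitive pseudorabies DNA. However, across roughly 140 kb, the 0.5 percentage point gap represents about 700 sites. Errors would have to be that numerous and consistently shared within each group. That is unlikely in curated genomes, and p-distances do not normally count repeat-length gaps as substitutions.

Recombination deserves a little more thought, because long alignments can give high bootstrap values even when different regions have different histories. If these viruses were mixing freely, though, you would expect intermediate distances and little geographic sorting. A single population with little recombination could produce a deep split by chance, but that split would have no reason to follow continents. Individual recombinants may well exist, and a sliding-window comparison would identify them, but they are unlikely to overturn your main division.

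Provided the two clades correspond to the distance groups, with small distances within and large distances between them, you can conclude that the sampled pseudorabies genomes form two distinct, geographically associated lineages, which can reasonably be named under your 1% rule. One is predominantly Asian and the other predominantly European and American, consistent with a period of largely separate circulation. This is structure within one species. It does not establish where the virus originated, whether the clades differ in virulence, or whether unsampled regions hold further lineages.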